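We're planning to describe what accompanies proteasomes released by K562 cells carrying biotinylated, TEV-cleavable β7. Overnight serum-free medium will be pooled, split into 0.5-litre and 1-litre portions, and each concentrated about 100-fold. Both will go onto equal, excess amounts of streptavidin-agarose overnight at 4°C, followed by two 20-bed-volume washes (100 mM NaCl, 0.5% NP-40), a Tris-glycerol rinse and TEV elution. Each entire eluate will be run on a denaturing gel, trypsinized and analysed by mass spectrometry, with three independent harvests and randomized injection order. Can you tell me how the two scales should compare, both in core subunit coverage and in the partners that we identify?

Concentrating both portions 100-fold gives about 5 and 10 mL at the same protein concentration. Complexes therefore experience similar binding conditions, and with excess beads the larger portion should deliver roughly twice as much proteasome. Loading each entire eluate preserves that difference.

Free biotin from the medium could undermine this by occupying streptavidin. It passes through ultrafiltration membranes, however, so it is not concentrated. RPMI, for example, would contribute roughly 4 and 8 nmol. That matters for a few tens of microlitres of low-capacity resin, but not for beads in true excess, and buffer exchange would remove it.

Weak partners may also be lost during overnight handling and detergent washes, particularly the 19S regulator if ATP is absent. This limits what can be called absent from released proteasomes, but should affect both scales similarly. Nonspecific medium proteins may also increase with input, so an additional identification is not automatically a partner. A parental-cell mock purification would distinguish most of these.

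Both scales should identify essentially the same core subunits, including all or nearly all fourteen constitutive ones, provided that the smaller preparation is comfortably above the detection limit. Sequence coverage should be similar or modestly higher at 1 litre, because doubling the signal mostly strengthens peptides already detected. The main partners should overlap extensively, with the 1-litre sample adding some low-abundance proteins near the detection threshold. Shared partners should have similar intensities relative to the core, so the longer list would reflect greater sensitivity, with no change in the underlying complexes.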